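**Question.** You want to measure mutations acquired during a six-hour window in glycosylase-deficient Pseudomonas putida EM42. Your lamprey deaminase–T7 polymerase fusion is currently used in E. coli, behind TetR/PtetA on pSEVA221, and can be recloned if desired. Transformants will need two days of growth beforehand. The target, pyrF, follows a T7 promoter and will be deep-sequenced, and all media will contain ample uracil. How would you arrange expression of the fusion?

**Model answer.** One might fear that pyrF mutants would starve, but the uracil supplies their need. More important is that an agent with permanent effects must sit idle for much longer than it works. Measures that suppress an activity often leave some behind, and a cumulative readout magnifies it. Even a hormone receptor remodelled to accept a different compound can still react to the hormone, probably because some binding survives.

Here, any fusion made during the two days would leave mutations that get assigned to the six hours, exaggerating the rate.

The existing plasmid may do much worse than trickle. Despite good control in E. coli and low copy number, it can give about 1-fold induction in EM42-derived cells, being almost fully on already. The evidence is narrow and the cause unknown. Other labs obtain varied, sometimes strong, induction from Tet designs, including some with the same name.

I would therefore treat it as always on until tested. I would replace the fusion with GFP and run cytometry in both hosts at zero, one and two hours, with zero or 0.5 µM anhydrotetracycline, alongside empty vector. Fold induction is (induced − empty)/(uninduced − empty), using medians. Given bright cells and a ratio near one, I would change or retune the regulator, retest it, and sequence a sample at the start of the window to measure what had already accumulated.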